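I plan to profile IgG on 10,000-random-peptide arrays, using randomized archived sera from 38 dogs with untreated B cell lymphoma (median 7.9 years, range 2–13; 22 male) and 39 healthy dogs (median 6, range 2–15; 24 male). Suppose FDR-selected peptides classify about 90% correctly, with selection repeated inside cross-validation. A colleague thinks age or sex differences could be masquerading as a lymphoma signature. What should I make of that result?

What does a bright spot on this array actually report? It reports how much serum IgG sticks to that peptide, so anything that systematically changes the antibody mixture could drive a classifier, including age or sex.

I can picture what would happen if lymphoma contributed nothing. The groups are 58% and 62% male, so even a perfect sex detector would classify disease at about chance. Age differs more, but the medians are only 1.9 years apart and the ranges overlap almost entirely. Assuming a spread of roughly three years, knowing every dog's exact age would give me only about 60 to 65% accuracy. Peptides acting as a noisy proxy for age would do no better. To approach 90%, I would need nearly separate age distributions.

I also wonder about the archive, since storage or handling can alter IgG binding. However, IgG is robust in frozen serum, randomization protects against array batch effects, and nothing here suggests that the groups were stored differently. It would take a substantial difference that tracked diagnosis closely to explain this result.

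I would therefore read the 90% as a real difference in IgG binding between dogs with untreated lymphoma and healthy dogs, with no inflation from peptide selection because that was repeated inside cross-validation. Age and sex cannot plausibly account for it, and I could show my colleague this by running a classifier on those two variables alone. Whether the signature distinguishes lymphoma from other illnesses is a separate question that needs sick controls.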